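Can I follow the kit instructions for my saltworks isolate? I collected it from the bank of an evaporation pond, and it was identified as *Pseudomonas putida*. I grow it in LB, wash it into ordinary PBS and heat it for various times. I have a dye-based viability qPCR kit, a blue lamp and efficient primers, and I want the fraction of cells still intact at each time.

Yes, use the standard protocol. The usual dye, propidium monoazide, runs into trouble with organisms such as *Halobacterium* in several molar NaCl, where salt weakens it and a protein S-layer appears to restrict entry. Those cells need a sucrose-supported buffer, EDTA and a long amplicon.

Your cells are ordinary bacteria suspended in PBS, which has only about 0.15 M salt, wherever you first found them. There is no brine to work around, and EDTA could harm live *Pseudomonas* by destabilizing its outer membrane.

Divide each sample in two and add dye to one portion at the kit's concentration. Carry both through the dark incubation, light exposure, extraction and qPCR. Subtract the undyed Ct from the dyed Ct to get ΔCt, then estimate the intact fraction as 2^−(ΔCt − ΔCt of unheated cells).

Include the routine live and fully killed controls, and follow the kit's advice on amplicon length, because very short targets suppress poorly in any organism. Plate a few samples as well, since heat can kill before membranes leak.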